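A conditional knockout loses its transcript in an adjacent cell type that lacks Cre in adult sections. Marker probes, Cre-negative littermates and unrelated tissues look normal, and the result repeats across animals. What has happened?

Most likely, the neighboring cells or their progenitors expressed Cre earlier in development. Recombination is permanent, so a brief pulse leaves an adult cell deleted long after Cre has gone. Your normal controls argue against probe failure and body-wide germline deletion.

The next possibility is that the neighbors have an intact gene but turn it down because they depend on a signal from the targeted cells. Less likely is ongoing Cre expression below your detection limit. Also check that the signal in controls really belongs to the neighbors, because RNA in processes from the targeted cells can be assigned to adjacent nuclei. Confocal stacks with a membrane or cell-filling marker will help there.

The deciding test is to sort the neighboring cells or their nuclei and measure floxed and recombined alleles by qPCR or droplet digital PCR. Include targeted cells and Cre-negative tissue, and check sort purity, since a few contaminating cells can give a convincing endpoint band. Substantial recombination means Cre acted in that lineage, while an intact locus points to an indirect effect.

If you already have tissue from a cross to a reporter such as Ai14, look at that first. Labeled neighbors support past or low-level Cre activity, and embryonic and early postnatal sections will show when it began. Reporters can recombine more or less readily than your allele, so they don't replace the DNA test. Developmental single-cell atlases are another quick way to see whether the driver gene is expressed in a shared progenitor.

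If the neighbors are recombined, treat the existing phenotype as a knockout of both populations, and switch to adult CreER induction or a virus with a cell-specific promoter. If weak adult expression is responsible, you will need a different driver. If their DNA is intact, the same adult deletion, followed over time, will show whether they lose the transcript after the targeted cells do, which would be a finding worth pursuing.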